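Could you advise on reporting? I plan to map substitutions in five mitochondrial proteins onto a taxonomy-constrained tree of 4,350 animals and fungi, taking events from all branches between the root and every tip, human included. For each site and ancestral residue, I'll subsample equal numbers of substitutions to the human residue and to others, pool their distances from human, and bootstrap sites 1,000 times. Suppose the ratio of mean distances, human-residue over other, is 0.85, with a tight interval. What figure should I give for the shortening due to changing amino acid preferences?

I'll picture myself as one site in one of these proteins, passed down from the root with preferences that never change. Occasionally I switch residue, and my descendants inherit the result. Along the route to humans, my last switch necessarily produces the human residue, because that is how the human residue is defined. It also happens on a branch directly ancestral to humans, so it tends to lie close to them. On side branches, my switches have no such guaranteed destination.

Taking events from every branch therefore puts a built-in nearby event into the human class at each site that changed along that route. Earlier switches on the route can enter the other class, but nothing forces them to balance it. Matching ancestral residues and subsampling equally leaves this asymmetry intact, and bootstrapping sites only measures the biased ratio precisely.

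Could that account for 15%? As a rough illustration, if these events made up a fifth of the sampled human class and lay at a quarter of the usual distance, the ratio would be 0.85 with no preference change at all. At fast sites with dozens of independent origins, the one ancestral event is heavily diluted. At slow sites it may be the only event in its class. With thousands of species the overall share could be well below a fifth, but even a twentieth would explain about a quarter of the apparent shortening.

So I wouldn't attribute 15% to changing preferences, and 0.85 alone cannot supply a corrected figure. I would remove the root-to-human branches from both classes, then redo the matching and bootstrap. I would also simulate constant site-specific preferences on the same tree and repeat the whole analysis, including reconstruction. The figure to report is the remaining shortening relative to that null, which will probably be below 15% and could be near zero.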